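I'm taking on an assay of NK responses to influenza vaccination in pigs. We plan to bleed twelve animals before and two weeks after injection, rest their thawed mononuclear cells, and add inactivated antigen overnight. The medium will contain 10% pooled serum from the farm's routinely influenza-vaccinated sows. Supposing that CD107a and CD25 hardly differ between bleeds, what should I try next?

Before changing doses, I should ask whether the baseline is really untreated. Part of each culture comes from animals that have already had the treatment. When a background ingredient delivers a treatment's product to both sides of a comparison, the contrast can shrink even though the treatment works.

The sows' IgG could coat the antigen and trigger NK cells from either bleed. I might then call the vaccine ineffective, and adding antigen would leave the flaw in place. In human cultures, pooled serum can keep both markers nearly level across vaccination, and CD25 depends on IgG and type I interferon, with no detectable IL-2 requirement. Human results are inconsistent between labs, and pigs need their own check.

I'd split the serum lot, pass half through protein G, and verify depletion by influenza ELISA. Lower CD107a and CD25 would implicate sow antibody, though removing it needn't uncover any vaccine effect on them. For cellular changes I'd compare bleeds by IFN-γ within each medium, testing whether anti-IL-2 reduces it. Human donors need stratifying by cytomegalovirus status, but I can't assume that carries over to pigs.

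For antibody effects, I'll save plasma from both bleeds and test each pair on the same baseline cells. I'll start with six-hour CD107a, analyse each vaccine type separately, and allow for a fall as well as a rise.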